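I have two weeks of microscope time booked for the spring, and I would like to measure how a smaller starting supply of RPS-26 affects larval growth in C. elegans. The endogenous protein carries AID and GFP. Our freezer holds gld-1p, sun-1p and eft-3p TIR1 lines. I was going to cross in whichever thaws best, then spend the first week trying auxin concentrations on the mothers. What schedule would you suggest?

Thaw sun-1p, because the line matters more than the concentration. It supplies TIR1 to germline and early embryo. Expect no hatchling depletion from gld-1p, even at 1 mM, while eft-3p also hits the mother's soma. Once both loci are homozygous, expose mothers to 250 µM IAA from L4 for 24 hours at 25°C. The drivers have been compared only narrowly, so spend week one confirming 10-15% less GFP per area than in untreated hatchlings. In week two, measure growth 2.5-6 hours after hatching, since the slowdown disappears as protein recovers within L1.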